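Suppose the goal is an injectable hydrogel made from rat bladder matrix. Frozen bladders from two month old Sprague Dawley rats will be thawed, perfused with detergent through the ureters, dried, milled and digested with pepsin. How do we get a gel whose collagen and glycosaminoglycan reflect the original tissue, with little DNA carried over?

Remove the bladder's apex before perfusing. The gel can contain only what the powder contains, and the powder only what perfusion spares. A bladder allowed to fill yields far less collagen and glycosaminoglycan per wet weight than an opened one, and two to three times the DNA, though the explanation is uncertain. Since milling destroys the shape, keeping it whole gains nothing.

So cut first, then pump through both ureters at 3 ml/min, giving 1% Triton X-100 six hours, deionized water one hour and 1% SDS two hours. Wash thoroughly before drying.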